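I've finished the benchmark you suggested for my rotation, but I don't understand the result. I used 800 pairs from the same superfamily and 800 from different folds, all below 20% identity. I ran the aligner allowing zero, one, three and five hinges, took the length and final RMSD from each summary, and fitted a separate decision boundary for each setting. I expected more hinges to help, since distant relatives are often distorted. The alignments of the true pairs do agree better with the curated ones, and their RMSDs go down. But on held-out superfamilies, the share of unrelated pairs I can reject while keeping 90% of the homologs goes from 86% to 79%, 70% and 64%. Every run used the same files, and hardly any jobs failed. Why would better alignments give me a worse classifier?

Hinges help unrelated pairs more than they help homologs. Relatives already fit reasonably well, whereas unrelated structures gain enormously from having their pieces superposed independently. Final RMSD is measured after that bending, so the distributions converge even as the true alignments improve. Refitting the boundary can't help, because length and bent RMSD don't record how much bending was needed. Limiting or penalizing hinges doesn't remove the problem.

Keep the residue matches from your existing outputs, but recalculate RMSD from one rigid superposition of the original coordinates. Turn off outlier rejection, since the badly fitting matches are what expose a wrong overall arrangement. I'd expect the negatives to have used more hinges and their RMSDs to rise much further. Refit each boundary on length and rigid RMSD, then compare on the same held-out superfamilies at 90% recall. Inspect the homologs you lose, since real hinge motions can also score badly.

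If nothing beats 86%, classify with zero hinges and use hinges to refine the accepted alignments. That is a perfectly good rotation result.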